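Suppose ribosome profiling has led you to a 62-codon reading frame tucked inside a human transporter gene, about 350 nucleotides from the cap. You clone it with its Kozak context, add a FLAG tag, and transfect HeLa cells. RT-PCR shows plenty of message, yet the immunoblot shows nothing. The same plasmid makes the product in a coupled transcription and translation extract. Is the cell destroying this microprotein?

Before you blame degradation, ask whether the cell ever made much. Recognition of a start codon can depend on native sequence far upstream of the Kozak motif, and you discarded that sequence. Ribosomes may be scanning straight past. Putting it back can help even if competing AUGs come with it.

And your extract? It cannot settle this. A native leader's advantage can be obvious with DNA transfection, smaller with transfected mRNA, and reversed in a tube.

So make two more plasmids. One restores all 350 nucleotides. The other restores them with every upstream AUG mutated, and that is your best bet for yield. Transfect these beside your original, and measure protein and message. To see skipping, tag the product of a downstream AUG in another frame, keeping the 3′ sequences identical throughout. At similar mRNA levels, less microprotein with more downstream product points to a missed start. Finally, mutate the microprotein's own AUG and check that its band disappears.

The evidence here is slim, and many small ORFs express well alone, so let your own comparison decide.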